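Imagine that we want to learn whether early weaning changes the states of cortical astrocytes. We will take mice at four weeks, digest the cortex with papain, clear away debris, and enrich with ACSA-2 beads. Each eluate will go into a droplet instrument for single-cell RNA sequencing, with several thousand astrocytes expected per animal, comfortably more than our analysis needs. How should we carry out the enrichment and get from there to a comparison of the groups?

The usual approach is one ACSA-2 selection, and its flaw is that the product need not be pure. From myelinating mouse forebrain, perhaps a third of the cells can carry the oligodendroglial marker O4, although that estimate is thinly supported. When the eluate is sequenced in bulk, their RNA is pooled with astrocyte RNA, and unequal contamination can pass for regulation. That is when you would stain a pilot and consider anti-O4 depletion.

But look at our readout. Each cell gets its own barcode, and we expect plenty of astrocytes. Any oligodendroglia can be recognised and set aside in the analysis. An additional column would take time and might lose cells we want.

So block Fc receptors, label with ACSA-2 beads according to the datasheet, wash the column on the magnet, and elute the retained cells. Count them, check viability and load the instrument. Afterwards, do the normal checks for doublets and ambient RNA, cluster the cells, and compare the astrocytes with the animal as the replicate. For this experiment, go ahead with ACSA-2 selection alone.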